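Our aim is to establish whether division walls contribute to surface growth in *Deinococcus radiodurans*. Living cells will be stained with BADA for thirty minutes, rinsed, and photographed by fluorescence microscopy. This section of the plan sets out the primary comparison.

Most people would compare septal and peripheral brightness. However, BADA leaves these septa essentially dark even while they grow. We will instead counterstain membranes with Nile Red and measure one cell's green wall and red-only septum immediately after rinsing. One doubling later, at the same stage, we will measure both kinds of wall around daughter pairs, excluding their new septa. Longer red-only stretches will indicate septum-derived growth, and longer green stretches will indicate peripheral growth. Support for this pattern is narrow, so we will first check each starting channel separately.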